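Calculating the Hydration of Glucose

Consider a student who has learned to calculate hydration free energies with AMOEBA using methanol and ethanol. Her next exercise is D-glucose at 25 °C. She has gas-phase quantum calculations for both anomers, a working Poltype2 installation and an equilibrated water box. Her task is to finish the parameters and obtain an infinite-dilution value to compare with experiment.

One habit from the earlier exercises must change. Small alcohols benefit from having their hydroxyl oxygen quadrupoles scaled to 0.6–0.7, whereas dilute glucose needs them whole. Scaling blunts the description of the lone pairs, and over five hydroxyls it makes hydration about 4–6 kcal/mol less favorable than the conventional value of −25.5.

Derive the multipoles by grid-based distributed multipole analysis, retain full oxygen quadrupoles, and add no scaling on hydrogen. Always inspect the finished file. Where a quadrupole is 0.7 times its unscaled value, divide all its components by 0.7.

Next, find the free energies of turning off electrostatics in vacuum (A), electrostatics in water (B) and van der Waals interactions in water (C). The hydration free energy is A − B − C. Run three replicates and weight the anomers 36% α and 64% β.

Low volatility makes the experimental value uncertain, so verify that glucose forms about 11 hydrogen bonds to water. Do not assume these parameters serve above about 0.5 mol/kg, since they aggravate the slow diffusion of concentrated solutions.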